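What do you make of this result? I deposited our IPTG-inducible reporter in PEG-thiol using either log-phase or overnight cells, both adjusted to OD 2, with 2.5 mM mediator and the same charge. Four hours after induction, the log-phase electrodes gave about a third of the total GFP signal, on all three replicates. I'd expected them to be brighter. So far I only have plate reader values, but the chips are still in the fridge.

I suspect the log-phase films hold fewer cells, though total GFP can't distinguish that from dimmer cells. I'd consider these causes in order:

1. The gels may be thinner. Live cells probably reduce the oxidized mediator before it crosslinks PEG, so equal charge needn't give equal gel. If you're using ferrocenedimethanol, 2.5 mM is near the lower limit with cells present, and more active cells might tip the balance. Try 5 mM mediator before adding time, rest washed cells in carbon-free buffer for 30 minutes, and deposit to matched thickness.
2. The overnight cells may have started brighter through leaky expression. Subtract a time-zero reading and include uninduced chips.
3. The log-phase cells may have suffered more oxidative damage. Shorten the deposition rather than lowering the mediator, and allow 30 to 60 minutes in medium before inducing.

Take confocal stacks of the chips today, keeping them wet and using identical settings. Measure thickness, cell number with a red DNA stain, and GFP per cell. Thin films with bright cells support the first cause, while similar films with dimmer cells point to the others. Log-phase cells are larger, so expect somewhat fewer at equal OD anyway. GFP can keep maturing in the fridge, so reread the chips alongside the imaging, and save viability tests for fresh films.

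Next time, also induce both cultures in liquid. If the same gap appears there, the difference comes from the cultures themselves.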